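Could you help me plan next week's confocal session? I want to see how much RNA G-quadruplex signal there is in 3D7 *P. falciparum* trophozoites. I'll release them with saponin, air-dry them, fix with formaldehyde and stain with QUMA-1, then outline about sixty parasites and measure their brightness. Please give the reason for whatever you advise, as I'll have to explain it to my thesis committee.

Prepare parallel DNase, RNase and buffer-only slides before staining, and image matched trophozoites at identical settings. In this preparation, much QUMA-1 signal looks nuclear and disappears with DNase, so whole-parasite brightness overstates RNA.

Tell your committee that the evidence is limited and qualitative, and that although it points to DNA, the mechanism is unknown. DNA quadruplexes might outshine sparse RNA ones, or these conditions might let the dye bind ordinary DNA. Either way, count only RNase-sensitive, DNase-resistant fluorescence as candidate RNA quadruplex signal.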